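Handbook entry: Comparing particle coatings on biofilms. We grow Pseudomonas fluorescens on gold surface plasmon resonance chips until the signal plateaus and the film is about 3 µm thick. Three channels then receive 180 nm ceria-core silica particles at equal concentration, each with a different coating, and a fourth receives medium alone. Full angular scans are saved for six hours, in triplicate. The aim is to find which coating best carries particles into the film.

1. Fit each dip locally for its minimum reflectivity, R, without rescaling scans. Particles near the gold scatter or absorb light, raising R.
2. Calculate ΔR = R(t) − R(injection), then subtract the medium channel's change to remove background drift.
3. Rank coatings by sustained rise beyond replicate variation. Avoid ranking by angle, because biofilm loosening can lower it for roughly eight hours regardless of penetration.
4. Skip waveguide tracking, because that faint feature can vanish during exposure.
5. Confirm depth confocally, because this readout has limited validation and restructuring also raises R.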